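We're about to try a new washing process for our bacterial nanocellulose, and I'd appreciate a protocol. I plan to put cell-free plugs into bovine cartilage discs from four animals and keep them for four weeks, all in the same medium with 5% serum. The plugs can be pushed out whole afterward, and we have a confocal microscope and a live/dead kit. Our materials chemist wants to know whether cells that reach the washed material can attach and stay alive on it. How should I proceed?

Run an ordinary live/dead stain on the recovered plugs and look at the shape of the attached cells.

The condition of the cartilage becomes a concern when treatments are ranked by how many cells they recruit, since controls with more surface erosion can also have more implant cells. Experience with this is mixed among labs, so people making that comparison should check by scoring both. You have one medium and are asking what cells do once they arrive. A living, attached cell answers that wherever it came from, so you can use the standard procedure.

1. At four weeks, push each plug out gently, keeping it wet and avoiding scraping its faces. Set aside one plug as a dead-cell control.
2. Rinse the plugs gently in warm buffered saline containing calcium and magnesium. This removes loose cells and serum, whose esterases raise the background.
3. Treat the control plug with 70% ethanol for 30 minutes and rinse it well. Include a piece of unused nanocellulose to show any background from the material.
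4. Incubate all samples in 2 µM calcein AM and 4 µM ethidium homodimer-1 for 30 minutes in the dark, or follow your kit's directions if its dyes differ.
5. Image promptly, collecting confocal stacks at preset positions on the top, side and bottom of each plug. Keep the settings constant.
6. Count green cells as live and red nuclei as dead. Calculate percent viability as 100 × live / (live + dead), and note whether the live cells are spread or rounded.
7. Summarize the values for each animal, and save representative images.

If plugs from all four animals carry spread, mostly living cells after rinsing, tell your chemist that the washed material supports attachment and survival.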